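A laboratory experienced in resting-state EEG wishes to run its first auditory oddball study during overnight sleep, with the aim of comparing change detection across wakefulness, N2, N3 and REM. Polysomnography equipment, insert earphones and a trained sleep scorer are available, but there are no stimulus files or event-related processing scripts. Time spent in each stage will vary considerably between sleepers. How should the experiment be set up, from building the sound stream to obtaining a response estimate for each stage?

I'd play one unchanging oddball stream all night and sort trials by stage afterwards.

1. Generate 50 ms tones (5 ms ramps) at 1000 and 1200 Hz, every 600 ms, with 15% nonconsecutive deviants. Counterbalance pitches.
2. Calibrate to about 55 dB SPL and measure trigger delay, including the earphone tubing.
3. Record at 500 Hz, including Fz, Cz and mastoids, starting with 20 minutes awake.
4. In MNE-Python, filter at 0.3 to 30 Hz, reference to mastoids and epoch from -100 to 500 ms (longer for K-complexes).
5. Attach scored stages, dropping arousals, transitions and post-deviant standards. Relax amplitude rejection to preserve N3.
6. Estimate deviant minus standard per stage, aiming for 200 deviants. A trial-level mixed model accommodates unequal counts.

Pilot two nights, expecting later, slower responses in N2 and N3.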